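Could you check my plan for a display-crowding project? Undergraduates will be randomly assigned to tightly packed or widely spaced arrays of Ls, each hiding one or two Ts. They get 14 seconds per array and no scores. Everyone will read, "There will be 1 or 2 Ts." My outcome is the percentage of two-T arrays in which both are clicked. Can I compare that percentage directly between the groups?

Yes. Instructions become a concern when second-target misses are scored against a single-target baseline. Students promised a target find more lone Ts than students told there may be none, which enlarges that score even though they complete pairs about as often.

Your outcome is raw two-target accuracy, so no baseline enters it, and your groups share one instruction. For each participant, divide the pairs completed by the pairs shown. Compare the group means with a confidence interval, quote the instruction in your methods, and run the project as planned.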